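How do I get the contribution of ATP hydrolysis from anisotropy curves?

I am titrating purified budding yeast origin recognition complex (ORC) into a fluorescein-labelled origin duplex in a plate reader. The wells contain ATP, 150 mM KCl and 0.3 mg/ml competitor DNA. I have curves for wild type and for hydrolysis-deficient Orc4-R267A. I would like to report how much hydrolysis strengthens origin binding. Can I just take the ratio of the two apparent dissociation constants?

Best answer: That ratio would exaggerate the role of hydrolysis, because R267A also has a binding defect. It can look normal in mild footprinting assays, but in gel shifts at your salt and competitor levels it lacks the roughly sevenfold boost that ATP gives wild type. Suppress hydrolysis by giving wild-type ORC ATPγS, which supports about as much binding as ATP.

1. Titrate wild type and R267A on one plate, each with ATP, ATPγS and no nucleotide. Treat the nucleotide-free mixes with apyrase before adding ORC.

2. Include an Orc1 Walker A mutant as a reference for defective ATP binding, and a duplex with a disrupted ORC site to check specificity.

3. Convert anisotropy, r, to bound fraction with (r − r_free)/(r_bound − r_free), using free and saturated probe as the endpoints. This assumes that binding leaves the dye's brightness unchanged. Normalise to wild type with ATP.

4. At an ORC concentration below saturation, divide each protein's binding with ATP by its binding without nucleotide. A value near one means that stimulation is lost.

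5. Answer your question by comparing wild type in ATP with wild type in ATPγS. If these agree while R267A binds poorly, do not assign the mutant's weakness to missing hydrolysis.

6. If the plate incubates for long, measure nucleotide turnover, since ATPγS is slowly hydrolysed.

The evidence for the yeast defect is limited to one origin, and the effects of salt and competitor have not been separated from assay format. Step 4 tells you how the mutant behaves in your wells.

Matching curves do not establish matching dissociation rates. Also, leave out Cdc6 and Mcm2–7, because ATPγS inhibits their hydrolysis too, and you could no longer assign an effect to ORC.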